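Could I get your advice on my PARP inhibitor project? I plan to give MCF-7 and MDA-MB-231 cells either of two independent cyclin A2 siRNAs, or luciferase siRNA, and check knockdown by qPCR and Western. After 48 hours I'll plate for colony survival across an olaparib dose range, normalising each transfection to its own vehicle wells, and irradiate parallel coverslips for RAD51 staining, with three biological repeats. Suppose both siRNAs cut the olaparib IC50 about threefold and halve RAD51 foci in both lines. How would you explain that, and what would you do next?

Let's start with what the two readouts share. Olaparib creates replication-associated lesions that need homologous recombination, and cyclin A2–CDK activity promotes the end resection that precedes RAD51 loading. Losing cyclin A2 could therefore produce both results, but we should ask what else our treatments do.

Knockdown also changes the cell cycle, and RAD51 foci form mainly in S and G2. To halve the foci by redistribution alone, we would need to roughly halve that population. Cyclin A2 depletion usually holds cells in S and G2 instead, and fewer replicating cells would tend to protect against olaparib. That makes redistribution an unlikely explanation for both findings.

The siRNAs can also repress unintended transcripts through their seed sequences, and RAD51 is susceptible to this. However, two different seeds would have to produce similar effects in both lines, which is much less likely than a shared effect on their target.

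Then we have transfection reagent, trypsin, replating and DMSO, which can all cost us colonies. The luciferase control gets the same handling, and normalising each transfection to its own vehicle wells removes baseline differences in plating efficiency. With enough colonies to count, these are unlikely to create a threefold shift.

So we would conclude that cyclin A2 supports homologous recombination in both lines, and that depleting it sensitises them to olaparib, most likely through reduced RAD51 loading. Next we would rescue both effects with siRNA-resistant cyclin A2 and measure repair directly with a DR-GFP reporter, alongside cell-cycle profiles. We would score RAD51 in EdU-positive cells, with γH2AX to confirm comparable damage. To locate the defect, we would examine RPA foci and blot for MRE11, CtIP, BRCA1 and RAD51. Fewer RPA foci would point to resection, while normal RPA foci would point to RAD51 supply or loading.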